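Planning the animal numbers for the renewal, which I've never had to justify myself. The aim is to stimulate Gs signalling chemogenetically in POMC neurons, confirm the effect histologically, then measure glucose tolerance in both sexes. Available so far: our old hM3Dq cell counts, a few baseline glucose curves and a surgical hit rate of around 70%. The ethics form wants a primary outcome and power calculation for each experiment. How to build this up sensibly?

Power each experiment on one outcome, using the smallest effect worth detecting, then inflate for surgical misses.

- For histology, use the percentage of transduced POMC cells positive for phospho-CREB, per mouse. Don't borrow an effect size from hM3Dq c-Fos counts, because Gs can raise phospho-CREB without detectable c-Fos in AgRP neurons. POMC cells may differ, so request a pilot of about four per group, staining for both, to estimate the difference and SD.
- For glucose tolerance, use area under the curve, comparing DREADD and control virus, both given ligand. Take the SD from your baseline curves, rounding up because they're few.

At 80% power and two-sided alpha of 0.05, a one-SD difference needs 17 per group. Dividing by 0.7 gives 25 surgeries per group, or 100 to power each sex separately. If you expect similar effects in both sexes, about 52 suffices, analysed with sex as a factor. The free NC3Rs Experimental Design Assistant helps document this.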